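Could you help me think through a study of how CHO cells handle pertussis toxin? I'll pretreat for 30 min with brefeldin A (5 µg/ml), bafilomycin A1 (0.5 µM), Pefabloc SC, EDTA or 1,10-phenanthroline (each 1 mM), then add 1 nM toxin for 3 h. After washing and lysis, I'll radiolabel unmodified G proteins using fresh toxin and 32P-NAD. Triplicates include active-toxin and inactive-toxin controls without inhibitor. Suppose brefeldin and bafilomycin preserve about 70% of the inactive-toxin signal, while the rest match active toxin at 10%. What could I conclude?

You could conclude that efficient intoxication of CHO cells depends on brefeldin-sensitive trafficking and on acidified compartments, consistent with uptake into endosomes followed by retrograde transport through the Golgi to the ER. The three protease inhibitors give no evidence that cleavage is required.

Your assay labels the G protein that escaped modification in the living cell, so a high signal means protection. Active toxin takes the signal from 100% to 10%, and a recovery to 70% means that each drug prevented about two thirds of that modification.

Might the compounds simply inhibit the toxin's ADP-ribosyltransferase? For Pefabloc, EDTA and phenanthroline there is no protection to explain. For brefeldin and bafilomycin, two structurally different compounds would both have to block the enzyme at roughly 18 µM and 0.5 µM, respectively. Those are ordinary doses for their established targets, Arf exchange factors and the vacuolar proton pump, and neither resembles NAD. Any enzyme inhibitor carried into the lysate would also suppress labelling by the fresh toxin, lowering the signal, whereas these samples label strongly. Washing means that this last point alone cannot exclude reversible inhibition in the cells, but the known pharmacology makes trafficking much the better explanation.

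The negative results mean that these treatments did not measurably reduce modification over three hours. They do not show that the toxin remains uncut, because the assay measures its activity and the inhibitors do not reach every protease. EDTA, for example, barely enters cells.

With equal lysate protein in each reaction and consistent triplicates, you can report that disrupting the Golgi or blocking acidification substantially protects CHO cells from pertussis toxin, while the serine protease and metalloprotease inhibitors tested do not.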